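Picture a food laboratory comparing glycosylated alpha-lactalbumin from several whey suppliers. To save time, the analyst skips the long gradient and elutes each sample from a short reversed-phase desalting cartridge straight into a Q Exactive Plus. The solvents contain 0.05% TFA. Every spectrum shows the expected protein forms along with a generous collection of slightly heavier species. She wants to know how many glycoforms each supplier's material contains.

Before she counts, she should measure the spacing. Each bound TFA molecule adds 113.993 Da, so one glycoform carrying zero to three of them can look like four species.

Now, which would you expect to shake the acid loose, maximum in-source CID or minimum All Ion Fragmentation? On this instrument family, bet on the second. A hundred volts at the source may achieve nothing, while ten electronvolts in the collision cell can remove around nine tenths of the adducts. Those numbers are on different scales, and the nitrogen-filled cell may transfer energy better.

So she turns on the cell at its lowest energy. With little separation to protect, she also substitutes 0.05% difluoroacetic acid for all the TFA. Together, these changes should leave almost no adducts. Half-strength TFA or a mixture would still form them.

This has not been established widely, so she tests each activation setting on and off in triplicate, following adducted-to-unadducted ratios and watching for sialic acid loss at 291.095 Da. Then she counts the clean isotope patterns that exceed a fixed threshold every time.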